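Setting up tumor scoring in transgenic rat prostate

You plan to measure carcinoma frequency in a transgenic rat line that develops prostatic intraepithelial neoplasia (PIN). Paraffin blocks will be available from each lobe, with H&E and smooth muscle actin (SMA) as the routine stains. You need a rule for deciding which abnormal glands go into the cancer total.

Possible problem: A rule based on missing SMA may put confined lesions in the total. Cribriform PIN in FVB Lo-MYC mice frequently has almost no sheath, although some basal cells usually persist. Watch for the same pattern in rats, where the mouse criteria below are only a starting point and carry no assurance of better accuracy.

What to check: Stain the next section for keratin 5 or p63, and make sure benign glands are positive for both this marker and SMA. Wherever muscle is sparse, follow the gland's edge on H&E. Epithelium entering stroma is the essential finding for any invasion call. Then search that edge for flattened basal cells.

How to classify: A confined gland with luminal bridges stays PIN. Small nests extending through an SMA-free region are apparent microinvasion, even if basal cells survive. Infiltrating glands devoid of basal cells become unequivocal carcinoma after confirmation deeper in the block.

What to report: Complete focal SMA loss with retained basal cells may or may not represent early invasion. Record those gaps, describe the criteria as provisional for rats, and give separate totals for the two invasive categories.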